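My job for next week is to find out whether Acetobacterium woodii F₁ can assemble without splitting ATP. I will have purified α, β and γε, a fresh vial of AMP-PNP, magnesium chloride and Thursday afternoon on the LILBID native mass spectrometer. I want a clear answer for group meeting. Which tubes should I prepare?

AMP-PNP alone would mislead me. For unknown reasons, it gives nothing beyond α₂β₂γε in this enzyme's spectra, although ADP and ATPγS give full rings. Labs' results differ, so I should check all three beside wild type with ATP and a nucleotide-free tube, at identical gentle settings. Each keeps its nucleotide and magnesium during measurement. I'll count αβ pairs in the largest complex and check any missing ring on a column that preserves and resolves the control's rings. If ADP gives three pairs, I'll report that hydrolysis is unnecessary.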